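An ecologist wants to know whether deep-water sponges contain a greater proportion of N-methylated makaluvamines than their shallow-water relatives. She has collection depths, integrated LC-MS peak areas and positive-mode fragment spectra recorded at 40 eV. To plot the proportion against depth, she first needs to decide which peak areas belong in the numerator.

Methyl loss has two sources: existing methyl groups and, apparently, rearrangement of the pyrroloiminoquinone core. A numerator based on •CH₃ or CH₄ loss can therefore include unmethylated compounds and distort the depth trend.

Actual methylation replaces H with CH₃, adding 14.0157 Da. Fragments retaining the methylated core inherit that increment. It follows that she should sum features whose precursor and class-specific core fragments both show this shift, allowing for other substituents, or which match N-methyl reference spectra. These assignments remain putative, so she should check standards and report unassigned area separately.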